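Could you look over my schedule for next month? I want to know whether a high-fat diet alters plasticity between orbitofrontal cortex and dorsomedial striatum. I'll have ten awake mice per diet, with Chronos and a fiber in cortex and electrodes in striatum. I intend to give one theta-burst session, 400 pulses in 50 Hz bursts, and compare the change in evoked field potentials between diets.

I would change the induction first. That pattern comes from slices, and in awake mice it leaves this response near control levels, as does 15 minutes at 5 Hz. The reason is unresolved. Your diets could look alike simply because neither group changed.

If depression would answer your question, use 60 Hz, which produces it strongly:

1. Find a reliable power within 8–30 mW and collect 30 minutes of baseline with 15 ms pulses at 0.2 Hz.
2. Give two five-minute 60 Hz blocks separated by 14 minutes.
3. Resume test pulses for 30 minutes.
4. Within each diet, compare changes with time-matched mice given test pulses alone, using one electrode average per mouse.

A diet effect needn't be synaptic, since cortical excitability or opsin responsiveness might fall instead. Record evoked cortical spikes before making that claim.

If you need potentiation, pilot it against the same controls. Labs get differing results, and terminal theta-burst with 100 Hz bursts does potentiate thalamus-to-cingulate responses in awake mice, although it is unproven for your pathway. For next month, schedule 60 Hz with controls on both diets.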